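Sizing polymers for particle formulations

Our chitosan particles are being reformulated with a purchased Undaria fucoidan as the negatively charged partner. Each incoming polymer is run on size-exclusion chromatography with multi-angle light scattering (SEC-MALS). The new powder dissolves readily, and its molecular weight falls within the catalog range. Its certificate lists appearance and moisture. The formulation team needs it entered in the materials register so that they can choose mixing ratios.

Confirm fucose and sulfate in the lot before registering it. A powder with no detectable fucoidan can still give a believable SEC-MALS value.

1. Record an infrared spectrum of the untreated powder. A missing sulfate band at 1210–1260 cm⁻¹ is a strong warning. Ignore apparent reassurance from 1000–1100 cm⁻¹, where mannitol also absorbs.
2. Hydrolyze 10 mg in 2 M trifluoroacetic acid at 120 °C for two hours, then dry, redissolve and filter. Run anion-exchange chromatography with pulsed amperometric detection against fucose, glucose, mannitol and uronic acid standards. Fucose should be a major component per gram of powder. This matters because other polymers also carry sulfate.
3. Obtain carbon and sulfur by combustion, since pairing with chitosan relies largely on sulfate. Sulfates per sugar are about 2.25 × (%S/%C), assuming six-carbon residues and all sulfur as bound sulfate.
4. Register the size only if all three results support fucoidan. Replace a lot lacking fucose or sulfate, because no cleanup can recover an absent polymer.

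Until then, enter it as "sold as fucoidan, identity unverified."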